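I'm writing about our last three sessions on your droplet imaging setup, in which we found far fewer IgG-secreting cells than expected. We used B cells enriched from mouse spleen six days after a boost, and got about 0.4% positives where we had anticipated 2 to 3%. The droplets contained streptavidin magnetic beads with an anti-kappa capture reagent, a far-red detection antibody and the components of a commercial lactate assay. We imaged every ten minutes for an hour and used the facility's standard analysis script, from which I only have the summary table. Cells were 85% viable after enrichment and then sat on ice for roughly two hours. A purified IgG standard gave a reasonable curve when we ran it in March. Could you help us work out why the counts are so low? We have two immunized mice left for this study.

My best bet is the enrichment. Many B cell kits deplete CD43-positive cells, including plasmablasts, so check your cocktail. If it targets CD43 or CD138, switch to CD138 positive selection.

Next, live B cells plus lactate reagents can destroy Alexa 647 fluorescence, hiding secretors. Please send your dye's name and session dates so we can check whole-droplet intensity in the raw images. If occupied droplets fade while empties hold, their IgG is unmeasurable, and excluding them can bias the count. Visible beadlines scored negative would point to thresholds, and we should confirm that the percentage is per cell, since most droplets are empty.

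Before using another mouse, run the IgG standard with and without lactate mix, though this can miss cell-dependent fading. Then use one mouse, minimize time on ice, and run IgG ELISpots before and after enrichment alongside droplets with and without the mix. If the mix lowers signal or counts, run the assays separately. If all are low, 0.4% may be real.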